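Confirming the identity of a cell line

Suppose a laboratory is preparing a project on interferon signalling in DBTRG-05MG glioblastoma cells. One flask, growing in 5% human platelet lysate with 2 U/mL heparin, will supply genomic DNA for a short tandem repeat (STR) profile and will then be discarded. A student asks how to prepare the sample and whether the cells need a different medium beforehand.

Medium matters in this line when the measurement is interferon activity. Platelet lysate with heparin raises phosphorylation of STAT1, STAT2 and IRF3 in otherwise unstimulated cells, so vehicle wells in that medium are not at rest. Such assays belong in 10% fetal bovine serum, with a baseline check on any stock previously grown in lysate.

This flask, however, supplies only genomic DNA. An STR profile records the lengths of repeats at particular loci, and those lengths do not depend on whether signalling proteins are phosphorylated or interferon genes are being transcribed. The ordinary procedure applies.

1. Harvest the cells while they are healthy, collecting the number that the extraction kit or testing service requests. Label the tube with the line, passage and date.

2. Pellet the cells and wash them twice in phosphate-buffered saline. This removes residual medium, including heparin, which can inhibit PCR if carried over.

3. Extract genomic DNA with a standard kit, keeping the sample apart from other human cells and from amplified products.

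4. Measure the DNA concentration and dilute it to the input specified for the STR kit.

5. Amplify the standard human authentication loci, including a known control DNA and a reaction without template.

6. Separate the products by capillary electrophoresis and assign alleles against the allelic ladder. Confirm that the control DNA gives its expected profile and that the blank is clean.

7. Compare the result with the reference profile for DBTRG-05MG. A match of about 80% or more is the usual criterion for common origin, allowing for drift in tumour lines. Investigate extra alleles at several loci as a possible mixture of lines.

The student should harvest the flask directly from its present medium and interpret the profile as usual.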